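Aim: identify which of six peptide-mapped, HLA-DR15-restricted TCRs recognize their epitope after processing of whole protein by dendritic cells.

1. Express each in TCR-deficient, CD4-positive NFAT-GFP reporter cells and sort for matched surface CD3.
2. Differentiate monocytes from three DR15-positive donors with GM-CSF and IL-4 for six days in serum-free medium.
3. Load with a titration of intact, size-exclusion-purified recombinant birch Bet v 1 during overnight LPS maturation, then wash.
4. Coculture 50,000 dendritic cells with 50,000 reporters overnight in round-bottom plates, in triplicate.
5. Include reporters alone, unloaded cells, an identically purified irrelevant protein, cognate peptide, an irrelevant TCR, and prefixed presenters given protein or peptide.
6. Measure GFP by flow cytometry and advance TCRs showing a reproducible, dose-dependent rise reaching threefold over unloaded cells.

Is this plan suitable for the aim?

What I need to establish is whether the epitope could reach DR15 without being processed, or fail to arrive for an artificial reason. The protein preparation is the first place to look, since contaminating fragments could load surface molecules directly. Size exclusion should remove most small peptides, and serum-free medium limits cleavage by serum proteases. Prefixed presenters given protein would expose remaining fragments or direct binding of unfolded protein, while those given peptide show that fixation has preserved presentation.

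Next comes uptake. LPS eventually reduces antigen capture, but these cells meet the protein while still immature, and maturation then stabilizes peptide-loaded class II at the surface. Those complexes should survive washing and last through coculture. Endosomal proteases may destroy some epitopes, and HLA-DM may remove others or favour a different binding register. A TCR that responds only to peptide for those reasons is exactly what the experiment should distinguish. Secreted dendritic cell proteases might contribute some fragments, but the aim does not specify a processing compartment.

I then consider whether GFP could rise without cognate recognition. Bacterial contaminants could alter the dendritic cells, but deliberate LPS maturation and the identically purified irrelevant protein address that. Other donor HLA molecules could stimulate a TCR, which unloaded cells would reveal. The irrelevant TCR covers nonspecific activation, and reporters alone show tonic signalling. Washing also leaves little free protein for the reporters to encounter.

Finally, a real complex might go unnoticed by an insensitive reporter. CD4 expression, matched CD3 and cognate peptide controls make that less likely, and NFAT reporters need little costimulation. Round-bottom wells provide good contact, and an overnight incubation allows GFP to accumulate. The threefold threshold could exclude a marginal responder, but the titration across three donors would make that visible.

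I would run the plan as written. I am fairly confident that, with the included controls behaving as expected, there is little risk of advancing a TCR that recognizes only ready-made peptide.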